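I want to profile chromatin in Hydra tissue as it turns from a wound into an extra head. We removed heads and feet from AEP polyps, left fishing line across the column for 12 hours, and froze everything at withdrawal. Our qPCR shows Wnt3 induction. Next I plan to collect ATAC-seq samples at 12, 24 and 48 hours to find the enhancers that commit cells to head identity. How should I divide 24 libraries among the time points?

First establish that your animals make extra heads. AEP induces Wnt genes after this injury but forms essentially none, so your libraries could describe only a wound response. Basel and 105 form ectopic oral structures.

Pilot your stock beside Basel. Remove heads and feet, immediately impale the middle of the column transversely, withdraw the line after 12 hours, and count ectopic tentacles four days after injury. Evidence for the strain difference is limited, and this checks it in your hands. If only Basel responds, sequence Basel, using the pilot frequency to decide how many animals to pool.

Then compare impaled Basel lacking head and foot with impaled intact Basel, using four replicates at each of your three times. Both groups induce Wnt genes early, but only the amputated group should form heads, which helps separate head formation from injury. Keep siblings from every batch for scoring on day four.

If you add aboral wounds by lengthwise threading, remove the oral half at 12 hours, because the regenerating oral end otherwise suppresses those heads.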